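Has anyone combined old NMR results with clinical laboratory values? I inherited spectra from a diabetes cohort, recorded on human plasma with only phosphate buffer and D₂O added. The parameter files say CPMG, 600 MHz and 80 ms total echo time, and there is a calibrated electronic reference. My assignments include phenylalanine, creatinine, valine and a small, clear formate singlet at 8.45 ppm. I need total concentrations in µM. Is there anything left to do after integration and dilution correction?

Best answer: What stands out is "only phosphate buffer and D₂O". Albumin was still present, so CPMG suppressed some signal from metabolites that bind it. Phenylalanine could be as much as a third low. Fortunately, fast exchange leaves a matching increase in peak width.

Make protein-free solutions of your metabolites plus formate, shim well, and reproduce the original buffer, temperature and apodization. In these and every cohort spectrum, deconvolve one line per compound and read its half-height width in Hz. Let M be the metabolite's width in plasma minus its width in the standard, and let F be that difference for formate, which does not bind and so reports shimming. Your settings match the empirical relation:

Estimated total ≈ visible concentration × [1 + 0.567 × (M − F)].

If M is 0.9 and F is 0.2, then 45 µM becomes 63 µM. Don't stack a T₂ correction on top.

Using endogenous rather than added formate is plausible but untested, so check comparable plasma before and after methanol extraction. Valine may remain low because it stays flexible when bound.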